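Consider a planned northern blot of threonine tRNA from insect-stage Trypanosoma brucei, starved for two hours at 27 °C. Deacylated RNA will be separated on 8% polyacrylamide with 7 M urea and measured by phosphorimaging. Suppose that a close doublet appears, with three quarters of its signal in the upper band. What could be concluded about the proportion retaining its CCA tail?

The intensities give two amounts, but attaching names to them requires an assumption about migration. Among folded molecules of very similar length, the shorter need not be the faster, since residual structure can influence mobility even in a denaturant.

Ranking by length would give 75% intact, and would make extensive trimming look modest. Under these conditions, however, the tailless tRNA runs above the intact one, despite lacking three nucleotides. Altered folding is a possible cause. The provisional answer is therefore 25% intact and 75% trimmed.

To make it firm, identify the bands by their 3′ ends. Ligate an adapter with a splint that accepts only a complete CCA, which should shift the lower band alone. Confirm that the upper band disappears on refeeding and that starvation increases tailless sequencing reads. Then report upper signal divided by upper plus lower as the trimmed fraction.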